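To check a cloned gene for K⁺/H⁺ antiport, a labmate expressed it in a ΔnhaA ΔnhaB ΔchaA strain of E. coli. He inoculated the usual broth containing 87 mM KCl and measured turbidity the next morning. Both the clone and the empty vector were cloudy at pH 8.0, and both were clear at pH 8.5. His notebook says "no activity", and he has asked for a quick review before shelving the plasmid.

This pattern can arise even when the gene works. Extra potassium improves the host's own alkali tolerance, so at pH 8.0 it needs no help from the plasmid. At pH 8.5, the stress can exceed what a real antiporter can offset. Neither pair of tubes justifies his conclusion.

The essential change is to repeat the test at pH 8.0 with no added KCl. Each litre should contain 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, titrated with Tris base. He should add no NaCl, KOH or NaOH either.

Alongside the clone and vector, he needs a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. He should preculture without KCl at pH 7.0 to an OD600 of 1.0, inoculate at 1%, and wait 24 hours at 37 °C, since rescue may start late.

The run counts if everything grows at pH 7.0 and, among the controls, only the K⁺/H⁺ antiporter grows at pH 8.0. These conditions have little testing behind them, so a positive needs confirmation in everted vesicles, and a negative deserves a full 24-hour retest against the vector with 87 mM KCl.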